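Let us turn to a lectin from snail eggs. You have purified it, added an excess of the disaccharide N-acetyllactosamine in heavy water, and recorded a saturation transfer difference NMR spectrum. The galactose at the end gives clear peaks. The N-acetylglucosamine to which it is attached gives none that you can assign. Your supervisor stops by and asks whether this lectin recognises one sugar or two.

You cannot answer yet. The spectrum reports carbon-bound protons near the protein, so a sugar held through its hydroxyls can stay dark, even at the linkage proton. That sugar might provide nearly a third of the interface and be essential for detectable binding. How often this happens is unknown, so prepare two more tubes under identical conditions: methyl β-galactoside, and the linkage isomer lacto-N-biose. If both bind, galactose is enough. If only your original disaccharide binds at that concentration, the second sugar and its linkage probably belong to the motif.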